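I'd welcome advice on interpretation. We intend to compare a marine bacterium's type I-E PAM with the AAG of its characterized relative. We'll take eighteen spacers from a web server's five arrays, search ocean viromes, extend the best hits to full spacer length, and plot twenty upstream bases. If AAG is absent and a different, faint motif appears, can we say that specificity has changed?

You would be measuring position from a landmark that was itself estimated from a few repeat copies. Such estimates can stop short of the repeat's real edge, probably owing to degenerate terminal copies, so that each spacer inherits the remainder. That can happen in type I-B, and is worth suspecting in yours.

With three or more inherited bases at the 5′ end, an unchanged AAG would fall wholly inside your extended hit. Even twenty upstream bases would miss it, and you might publish noise as a new specificity.

Before searching, check whether your spacers begin or finish alike. Orient them using the relative's repeat and align the distinct ones at each end. Return any run of nearly identical terminal columns to the repeat, though not just one conserved base; in type I-E, a lone conserved first G may be the last base of AAG, so read it together with the upstream flank. The restored internal repeats should agree with the relative's. Then plot the flanks, and take any new motif supported by several spacers to an interference assay.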